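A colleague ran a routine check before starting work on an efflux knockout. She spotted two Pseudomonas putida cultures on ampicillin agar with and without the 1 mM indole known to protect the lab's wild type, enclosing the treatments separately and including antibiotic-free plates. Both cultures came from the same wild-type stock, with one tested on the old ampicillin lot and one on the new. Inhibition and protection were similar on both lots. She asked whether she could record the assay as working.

Her check is sufficient. Borrowing the wild type's indole dose causes trouble when a mutant appears unprotected, because the mutation may have moved the effective concentration and the gene can wrongly look essential. Both of her cultures are wild type, however, and she is making no claim about a gene. The established dose therefore applies to both. She should express each ampicillin count as a fraction of its antibiotic-free control, record the improvement with indole for each lot, and sign off the check without an indole series.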